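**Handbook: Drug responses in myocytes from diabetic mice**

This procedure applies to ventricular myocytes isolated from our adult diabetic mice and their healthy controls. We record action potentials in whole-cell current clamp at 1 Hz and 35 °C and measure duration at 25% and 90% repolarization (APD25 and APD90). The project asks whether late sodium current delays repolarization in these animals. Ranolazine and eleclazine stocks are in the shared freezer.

1. **Write a separate prediction for each drug.** Expect longer APD90 with 30 µM ranolazine and shorter APD90 with 10 µM eleclazine. Both inhibit late current, but ranolazine presumably has further targets that matter even where IKr is negligible.
2. **Base the test on eleclazine, including in healthy cells.** It is more selective, and normal myocytes also shorten, which points to a role for basal late current. Shortening alone therefore cannot establish a diabetic abnormality.
3. **Verify block at the same concentration, because duration cannot prove it.** Every ten seconds, step from −120 to −20 mV for one second. Subtract the current left after N-methyl-D-glucamine replaces external sodium, integrate over 350–800 ms, and divide by capacitance.
4. **Compare each cell with itself, because baselines vary.** Use 100 × (drug APD90 − baseline APD90)/baseline APD90. Also report APD90 − APD25 to capture changes confined to late repolarization.
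5. **Begin with a pilot that includes time-matched vehicle.** Supporting data are scant, and drift can imitate either response.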